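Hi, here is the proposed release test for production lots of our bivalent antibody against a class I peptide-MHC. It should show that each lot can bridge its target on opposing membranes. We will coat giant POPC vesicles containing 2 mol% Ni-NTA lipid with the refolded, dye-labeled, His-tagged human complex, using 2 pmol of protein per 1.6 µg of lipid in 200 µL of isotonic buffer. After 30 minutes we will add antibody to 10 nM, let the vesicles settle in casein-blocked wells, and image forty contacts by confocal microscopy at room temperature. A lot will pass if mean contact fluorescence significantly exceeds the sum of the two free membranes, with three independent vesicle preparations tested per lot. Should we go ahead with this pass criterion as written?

We are comparing a contact with free membrane, so we should ask what else could make a contact bright. Two overlapping membranes double the signal, but using their sum already covers that. Variation between vesicles in coating is also covered, since each contact is compared with its own two partners.

Could the antibody saturate the target and prevent bridging? We have 2 pmol in 200 µL, or 10 nM complex, against 10 nM antibody. That is not a large excess, and it would tend to fail a good lot rather than pass a bad one.

The harder problem is that the criterion credits all enrichment to the antibody. Any attraction between proteins on opposing membranes can draw mobile protein into a contact. The complex might associate weakly with itself when concentrated on a surface, particularly if some of the refolded material has lost peptide or partly unfolded. The dye could add stickiness, or the His tag could engage nickel lipid on the neighboring vesicle. We don't know that any of these happens here, but nothing stated excludes them, and casein is there to block the well surface.

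If one does happen, an inactive lot could pass. Forty contacts and three vesicle preparations would simply make that background more statistically convincing, especially if all use the same protein stock. Bare vesicles or a different labeled protein would not settle it, because either could behave perfectly while our complex accumulates on its own.

So we should not adopt the criterion as written. We should split each coated preparation between the test lot and antibody-free formulation buffer, and require the lot's contact-to-summed-membrane ratio to exceed both one and the matched buffer value by a preset margin, treating preparations as the replicates. That margin should be set using a known active lot. We can be fairly confident that good lots will show extra enrichment, while the size of the antibody-free background remains unknown until we measure it.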